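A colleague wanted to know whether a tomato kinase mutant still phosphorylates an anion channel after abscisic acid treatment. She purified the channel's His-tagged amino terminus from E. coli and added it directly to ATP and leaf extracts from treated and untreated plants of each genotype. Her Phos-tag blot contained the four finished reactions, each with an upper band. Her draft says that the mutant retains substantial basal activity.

The fragment came straight from bacteria, and no lane shows what it looked like before the reaction. E. coli can phosphorylate even a fragment without a kinase domain, so the "basal activity" could have been in the stock tube. How common this is remains unclear, and she needs to test her own preparation.

She should run the stock with and without phosphatase on Phos-tag and ordinary gels. A slow band that appears only with Phos-tag and fades with treatment indicates existing phosphate. In that case, unless the kinase needs a priming phosphate, she should treat the batch with untagged alkaline phosphatase and recover the fragment on Ni-NTA so that the enzyme cannot oppose the assay. After dialysis into kinase buffer free of phosphate and EDTA, she should recheck the shift.

Most importantly, each repeated reaction needs a matching sample stopped at time zero. With f = slow/(slow + fast), only f(end) − f(zero) counts toward activity. She can then compare hormone-treated and untreated extracts within each genotype, using one batch and one gel.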